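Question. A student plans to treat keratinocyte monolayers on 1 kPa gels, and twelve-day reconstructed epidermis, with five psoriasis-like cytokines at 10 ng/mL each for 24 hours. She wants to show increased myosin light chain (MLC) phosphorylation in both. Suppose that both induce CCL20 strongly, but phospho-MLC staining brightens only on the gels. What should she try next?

Model answer. Poor cytokine delivery is the obvious worry, but CCL20 induction shows that the tissue responds. The weak assumption is that cells arranged differently will respond alike. If a treatment builds up the structures carrying a signal in one arrangement and erodes those carrying it in another, the response can reverse.

Inflammation enlarges the matrix adhesions on which monolayers pull, but weakens the junctions holding suprabasal cells. This possible explanation is unproven, yet raising the dose would risk chasing an increase while overlooking a real decrease.

These cytokines raise phospho-MLC in monolayers, even soft-grown ones, and lower it in stratified epidermis. She should keep the dose and test for a fall. After staining phospho-Ser19 and phospho-Thr18/Ser19 MLC, she should compare background-subtracted intensity with untreated epidermis, overall and by layer, and look for broken outlines in the spinous and granular layers. Junction disruption and nuclear YAP occur in both models, so she cannot use them to rescue the claim of an increase.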